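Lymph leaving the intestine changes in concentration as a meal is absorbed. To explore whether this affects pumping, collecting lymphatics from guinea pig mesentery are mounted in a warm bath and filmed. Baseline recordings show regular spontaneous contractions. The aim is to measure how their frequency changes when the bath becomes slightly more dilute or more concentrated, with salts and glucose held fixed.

The solute used to adjust osmolarity must leave the rhythm alone. Sorbitol is a tempting choice, but replacing glucose with it can slow rat diaphragm lymphatics by a fifth to a half at unchanged osmolarity. Its dose would differ between baths, so baseline normalization cannot rescue the comparison. Use mannitol, and validate it, since guinea pig vessels may behave differently.

First compare frequency at your usual glucose concentration and at about 5 mM, because high glucose can itself suppress contractions. Choose a non-suppressive level.

Next, record for 5 minutes in glucose-only solution at 37°C, then for 20 minutes with mannitol replacing some glucose at equal osmolarity. Both glucose levels must be non-suppressive. Your usable window lasts as long as these vessels agree with others left in glucose-only solution. In rat diaphragm, expect only about 20 minutes.

For the experiment, add mannitol to one base, in mM roughly equal to target minus measured base osmolarity. Equilibrate without mannitol to save the window. Fit a 5-minute mannitol baseline and one test solution inside it, comparing each minute with time-matched controls.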